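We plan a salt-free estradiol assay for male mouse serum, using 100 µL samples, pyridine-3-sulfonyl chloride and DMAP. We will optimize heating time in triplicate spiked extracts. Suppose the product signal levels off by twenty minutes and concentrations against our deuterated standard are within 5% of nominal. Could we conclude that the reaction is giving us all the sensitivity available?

No, because both tests compare the recipe only with itself. A reaction can stop improving at a low yield, and a standard that reacts equally poorly still gives accurate ratios. Seeing a shortfall takes an outside benchmark.

Yours is carbonate buffer, and the limited evidence says to expect only about 40% of its product from DMAP with this reagent. You could pass both tests with a quantification limit 2.5 times higher than necessary, and blame the instrument for unmeasurable sera.

Switch to quinuclidine free base in acetonitrile, which reaches carbonate's yield, possibly through its greater basicity. Provide enough for all the HCl and repeat your time course at 60 °C. Then derivatize equal spikes with quinuclidine and carbonate, desalt identically, and look for matching absolute areas. To claim complete conversion, measure residual estradiol as well.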